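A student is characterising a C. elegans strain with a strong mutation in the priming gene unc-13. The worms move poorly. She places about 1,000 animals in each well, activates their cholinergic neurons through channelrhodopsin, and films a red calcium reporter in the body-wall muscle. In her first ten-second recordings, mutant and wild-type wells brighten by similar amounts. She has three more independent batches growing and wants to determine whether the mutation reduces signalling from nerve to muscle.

**1. Most people would first compare the heights of the two responses. Why is that insufficient?**

Height does not reliably reflect release. A priming mutant can match wild type even when its evoked currents are nearly absent, probably because its muscle is more excitable. That compensation need not produce an oversized peak either. The defect emerges under sustained demand, presumably as available vesicles are exhausted.

**2. What should she do with the next batches?**

She should record a baseline and hold the blue light on for about 120 seconds. Pooled wild-type signals crest within about 20 seconds and then fall slowly. After removing the light offset and verifying flat traces without retinal, she should compute N(t) = ΔF(t)/ΔF(peak) and average it late in the recording. She can pilot 90–120 seconds and then fix the window. The mutant should score lower.

**3. What would a lower score establish?**

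With comparable peak size and timing, it would indicate greater fatigue, consistent with impaired release. It would not identify the affected step, because loading and recycling defects also cause fatigue. The patterns rest on few alleles and the score is unvalidated, so she should repeat it with fresh controls.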